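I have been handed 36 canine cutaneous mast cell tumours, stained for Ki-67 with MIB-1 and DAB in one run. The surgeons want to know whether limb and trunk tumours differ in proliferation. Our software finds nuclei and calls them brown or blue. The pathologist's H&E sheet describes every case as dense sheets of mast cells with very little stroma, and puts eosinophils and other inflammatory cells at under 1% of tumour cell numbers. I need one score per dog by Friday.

The first thing to settle is whose nuclei I will be counting, because the software cannot tell. In inflamed mast cell tumours, granulocytes often take up weak, nonspecific DAB, and reactive stromal cells label too. Counting everything brown can then inflate both percent positive and positives per mm², and I would lead with strongly stained nuclei per mm².

Here, though, inflammatory cells are under 1% in every case and there is hardly any stroma. Nearly every nucleus belongs to the tumour, so ordinary percent positive is appropriate. Keeping only the darkest nuclei would just discard paler tumour cells that really are proliferating.

I will outline each tumour, leaving out ulceration, adnexa and large vessels. I will set one positivity threshold above background and check on several overlays that it agrees with my eye. The score is 100 × positive nuclei / all nuclei, with pale and dark positives both included. Then I will compare limb with trunk, labelling the values as whole-section scores so that nobody applies manual hotspot cutoffs.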